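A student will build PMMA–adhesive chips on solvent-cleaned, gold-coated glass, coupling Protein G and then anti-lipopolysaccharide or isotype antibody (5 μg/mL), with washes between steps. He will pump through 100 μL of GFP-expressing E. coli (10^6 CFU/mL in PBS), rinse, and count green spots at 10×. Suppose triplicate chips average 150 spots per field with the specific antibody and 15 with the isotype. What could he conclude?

Let's first check whether there are enough bacteria to give these counts. We deliver 100 μL at 10^6 CFU/mL, or 100,000 cells. We aren't given the dimensions, but with a floor of roughly 50 to 100 mm² and a 10× field of roughly 0.6 mm², 150 spots per field means about 12,000 to 25,000 cells per chip. That is a plausible 12 to 25% capture, against 1 to 2.5% for the isotype.

Could some of the green spots be something else? Dust, adhesive fragments and PMMA debris can autofluoresce. However, both sets of chips share the same materials, assembly and washes, so debris should contribute about equally. Even if every isotype spot were debris, we would explain only 15 of the 150. To erase the difference, we would need another 135 bright particles per field arriving only with the specific antibody, and aggregates of unlabelled antibody at 5 μg/mL are very unlikely to rival GFP-filled cells. Glow from the bulk plastic gives a diffuse background, which would not be counted as spots.

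Could the surface be filling up? At roughly 2 μm² each, 150 cells cover 300 μm² of a 600,000 μm² field, or about 0.05%. Even a sparse coat of a hundred antibodies per μm² offers many contacts beneath each cell. We are far from running out of sites, and overlapping spots will be rare.

He can therefore conclude that the anti-lipopolysaccharide surface captures this E. coli strain in an antibody-specific way, giving about ten times the control count and a net 135 spots per field. That holds for 10^6 CFU/mL in PBS under this flow and rinse. The detection limit and selectivity against other bacteria would be separate measurements.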